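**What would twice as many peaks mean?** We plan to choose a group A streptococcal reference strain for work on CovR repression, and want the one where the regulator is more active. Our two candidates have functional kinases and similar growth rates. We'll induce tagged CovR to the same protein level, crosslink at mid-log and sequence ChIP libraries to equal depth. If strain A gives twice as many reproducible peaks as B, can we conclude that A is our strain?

**Best answer:** Your score is a tally of places occupied by a protein whose preferences change when it is modified. A switch like that can redistribute binding, so the tally need not rise with activity, even when the amount of protein is fixed.

Here the switch is phosphorylation, which can be around five times higher in one strain than another under the same conditions. Its effect has to be learned for each regulator. Unphosphorylated Bordetella BvgA loses all its sites, but poorly phosphorylated CovR can give weaker promoter peaks and more peaks overall. A might therefore be the less phosphorylated strain, and you would pick the opposite of what you want. Not every lab's results agree, so treat that as a possibility to test.

Neither matched protein nor a longer list establishes activity, and either list could omit shared sites. Do replicated ChIP-seq on both candidates at two doses about fourfold apart, say 50 and 200 ng/ml anhydrotetracycline. At each, run chilled, unboiled extracts on a Phos-tag gel and divide shifted signal by shifted plus unshifted signal. Then plot each site's enrichment in A against B, with promoters and other sites on separate panels. If low phosphorylation explains A's long list, you should see a smaller shifted fraction, many extra peaks outside promoters, and weak promoter peaks that may strengthen at the higher dose.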